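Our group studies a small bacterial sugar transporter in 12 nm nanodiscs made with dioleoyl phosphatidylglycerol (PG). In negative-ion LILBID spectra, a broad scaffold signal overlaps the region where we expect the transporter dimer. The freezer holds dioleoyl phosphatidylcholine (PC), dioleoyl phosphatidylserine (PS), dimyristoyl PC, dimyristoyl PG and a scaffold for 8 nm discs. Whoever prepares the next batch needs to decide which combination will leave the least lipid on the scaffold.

1. Shortlist by chains first, with dimyristoyl PG at the top. It should leave roughly half as much lipid as dioleoyl PG. Changing to PC looks attractive because salt bridges and hydrogen bonds strengthen without water, but dioleoyl PC, PG and PS are retained about equally, and PC stays high even with short saturated chains. Contact between the scaffold and lipid tails is a possible, untested reason.

2. Include the 8 nm scaffold if the transporter fits, because smaller discs leave a few fewer dimyristoyl lipids attached.

3. Assemble empty discs and check them by size exclusion. Poor assembly, as with pure dioleoyl phosphatidylethanolamine, can give low counts that resemble weak binding. Scaffold trimers or tetramers in spectra are a further warning.

4. Record negative-ion spectra, starting in 50 mM ammonium acetate near pH 7. Increase the laser energy until monomers with resolved adducts appear, then leave it fixed so that samples are comparable. Record bare scaffold as the reference.

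5. Convert to a mass scale and measure full widths at half maximum. Calculate N = (lipid-bearing monomer width − bare scaffold width) / lipid mass. This captures the spread that obscures neighbouring peaks. If you need the true mean, divide the centroid shift by the lipid mass and label it separately, since the two will differ.

6. Compare N with the resolved adduct peaks to confirm that lipid causes the broadening. Call differences of one or two lipids ties unless replicates separate them, because the estimate is coarse.

7. Reconstitute the transporter in the best candidate and confirm its activity in that lipid. A lipid change can alter both function and oligomeric state.

8. Measure again if you move to electrospray or positive ions. These expectations rest on limited evidence from empty discs and may also fail at specific lipid sites on the transporter.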